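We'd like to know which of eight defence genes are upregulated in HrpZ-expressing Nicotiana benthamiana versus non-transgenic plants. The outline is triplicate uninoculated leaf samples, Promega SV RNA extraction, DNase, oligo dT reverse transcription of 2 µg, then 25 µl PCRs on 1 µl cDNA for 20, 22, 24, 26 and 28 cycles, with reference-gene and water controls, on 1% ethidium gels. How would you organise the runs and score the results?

If I imagine a wrong call despite clean controls, my first suspect is genomic DNA, which neither water nor the reference gene would necessarily reveal. But the SV procedure includes on-column DNase, and another digestion follows. Each PCR receives roughly 100 ng of RNA equivalent, so even 0.1% residual DNA represents only a few dozen copies of this large genome. That would give at most a faint band at 28 cycles, and would have to favour the transgenic samples consistently to mimic induction. I consider that unlikely, though a no-RT reaction is a cheap confirmation.

I also wonder whether saturation could hide a difference, but the five cycle numbers span up to 256-fold amplification and should expose any plateau.

So I'd proceed as outlined. For each gene, I'd run all six cDNAs from one master mix, with the reference series and water alongside, and compare genotypes on the same gel at an unsaturated exposure. I'd score at cycles where bands are still strengthening, normalising to the reference in its own rising range. I'd call a gene upregulated when all three transgenic samples are stronger at two successive cycle numbers, treating a two-cycle lead as roughly three- to fourfold. Genes without bands would be scored as undetected.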